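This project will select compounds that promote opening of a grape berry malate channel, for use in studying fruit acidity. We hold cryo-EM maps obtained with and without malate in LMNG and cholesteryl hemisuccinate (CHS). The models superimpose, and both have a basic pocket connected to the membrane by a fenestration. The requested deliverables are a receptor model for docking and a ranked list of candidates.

Docking will wait until the receptor state is established. CHS concentrates in micelles and can insert its succinate into a malate pocket despite excess ligand. Both models may therefore represent a trapped, lipid-plugged channel, and docking against them could favor compounds that keep it blocked.

1. We will examine the pocket for an adjoining sterol.
2. As the decisive step, we will prepare protein without CHS from solubilization onward and collect malate and malate-free datasets under otherwise unchanged conditions.
3. Each dataset will receive equally thorough classification, masked on the pore and fenestrations, with no symmetry imposed.
4. Classes will be compared by ligand density, side chains, and pore radius with and without modeled lipid. Backbone RMSD could miss the distinction.
5. Any unplugged, malate-bound class will become the docking receptor once mutant recordings support its contacts and simulations under voltage support permeation.

Support for this artifact is limited to one channel. If CHS omission has no effect, we will seek a receptor state in bilayers under voltage before ranking compounds.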